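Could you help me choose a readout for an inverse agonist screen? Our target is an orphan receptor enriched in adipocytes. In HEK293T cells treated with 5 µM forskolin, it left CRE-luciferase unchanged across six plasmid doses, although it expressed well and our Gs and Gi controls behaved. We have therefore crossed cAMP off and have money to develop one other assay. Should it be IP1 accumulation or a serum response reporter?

Hold off on buying either, because cAMP is still a candidate. If your target activates Gs and Gi together, their effects can offset each other at all six doses. Your controls show only that each pathway is detectable on its own.

First, run a forskolin curve in your cells. Repeat the plasmid series with none, a submaximal amount and a high amount, trying 0, 5 and 50 µM. Divide by vector wells with the same total DNA and treatment. Weak background stimulation favors Gs detection and strong stimulation favors Gi, so watch for a ratio that crosses from above one to below it.

Next, separate the pathways. A dose-dependent climb with pertussis toxin at submaximal forskolin points to Gs. Suppression appearing in Gαs/olf knockout cells points to Gi, though you must check that those cells retain a usable forskolin response. Confirm either with G-protein dissociation BRET.

If both are present, screen with one disabled, since a compound that quiets both could otherwise look inert. If neither appears, test Gq and G12/13 before committing, as these experiments leave them open.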